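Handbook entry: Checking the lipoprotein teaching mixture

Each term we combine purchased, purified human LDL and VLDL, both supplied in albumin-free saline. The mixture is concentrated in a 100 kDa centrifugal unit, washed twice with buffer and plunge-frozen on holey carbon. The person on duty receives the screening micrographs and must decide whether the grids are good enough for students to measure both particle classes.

1. Require distinct LDL as well as VLDL before passing a grid. That demand would be unreasonable for plasma retained on the same filter, because leftover soluble proteins overlap LDL in projection and obscure it. Our mixture contains only purified lipoproteins in saline, so both classes should show.

2. Judge areas of thin vitreous ice, because thick or crystalline ice makes small particles harder to see in any sample.

3. Identify LDL at roughly 18–25 nm and VLDL as filled spheres of roughly 30–80 nm without a bilayer. These ranges let students sort the two by size.

4. If LDL is missing, check the stock concentration, the focus and the carbon film, then refreeze if needed. These are the ordinary places to look, and a cleanup column is unnecessary because there is no plasma protein to remove.

5. Measure diameters as usual and compare any automatic picks with a few hand-marked images to catch errors. Report counts as particles per image, since adhesion to carbon prevents reading them as solution concentrations.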